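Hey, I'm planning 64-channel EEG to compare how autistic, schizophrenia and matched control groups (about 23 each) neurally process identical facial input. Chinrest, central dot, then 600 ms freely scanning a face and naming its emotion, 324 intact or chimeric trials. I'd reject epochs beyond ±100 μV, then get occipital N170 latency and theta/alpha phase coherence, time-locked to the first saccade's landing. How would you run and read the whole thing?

I'd add synchronised eye tracking and control fixation for the main comparison. With free scanning, a group difference wouldn't show different processing of identical input, because each person's eyes choose the input.

Autistic participants often look less at the eyes, and people with schizophrenia often scan more narrowly. Landing on an eye or the mouth changes the N170, and on a chimeric face it can change which expression is foveated. Saccade size also affects the occipital lambda response, while saccade latency determines how the face-onset response overlaps your epoch. All of these can shift latency and theta/alpha coherence systematically between groups.

The ±100 μV limit won't fix that. Saccades of a few degrees produce only tens of microvolts and will pass.

I'd start each trial only once gaze is on the dot, align the same facial point there, show the face for about 150 ms, and time-lock to its onset. Reject trials with early eye movements, measure N170 at P7/P8 and PO7/PO8, and equalise trial counts, since coherence is biased upwards with fewer trials.

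If natural scanning interests you, keep it as a separate block. Remove ocular components, separate onset and fixation responses by deconvolution, and model landing position and saccade size.

Differences that persist under controlled fixation support altered processing, with medication a possible contributor. Differences that vanish once gaze is accounted for point to how the groups sample faces.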